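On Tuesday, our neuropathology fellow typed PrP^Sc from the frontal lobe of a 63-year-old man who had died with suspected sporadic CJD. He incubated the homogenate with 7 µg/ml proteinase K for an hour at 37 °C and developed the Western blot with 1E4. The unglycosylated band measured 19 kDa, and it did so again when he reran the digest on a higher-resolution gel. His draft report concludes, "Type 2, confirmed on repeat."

Reading 19 kDa as type 2 is standard practice, but it fails when 1E4 is used on a digest this mild. Type 1 can show the same band, with 21 kDa prevailing only above 25 µg/ml, and protease-sensitive abnormal PrP can mimic it too. The sharper gel merely measured the same ambiguous fragment again.

The report should list the conditions and band size and leave the type undetermined, without a provisional call.

He should then expose equal aliquots to 0, 5, 10, 25, 50 and 100 µg/ml, keeping his time and temperature, and probe with 1E4 and 3F4 in parallel. Type 1, type 2 and non-CJD controls need identical treatment. Evidence for the shift is sparse, so these controls must define the usable doses by reading 21 kDa, 19 kDa and blank, typically at 50 µg/ml or higher.

At those doses, 19 kDa with both antibodies supports type 2, 21 kDa supports type 1, and both bands together suggest a mixture. If nothing survives, he should assign neither type and investigate protease-sensitive PrP^Sc.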